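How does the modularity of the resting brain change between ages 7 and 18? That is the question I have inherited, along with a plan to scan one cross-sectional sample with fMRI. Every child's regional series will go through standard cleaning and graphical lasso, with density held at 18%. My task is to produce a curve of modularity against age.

I should fit every child's network twice, once after regressing the whole-brain average from each regional series and once without that step. Younger children generally move more, so any link between movement and modularity could bend my curve.

Standard cleaning is not enough to reassure me. Young adults' 90-region graphical lasso networks keep a link between global metrics and movement at densities of about 5–25%, even with 24 motion regressors. Removing the average beforehand lessens it, and merely entering the average as another series does not. Whether restless children benefit equally is an open question.

So, with penalties individually set to give 18%, I'll compute the correlation of modularity with mean framewise displacement under each version, and look within age bands as well. Unless the plain version is convincingly near zero, with narrow confidence limits, I'll feature the regressed one if it weakens that correlation.

Regression could conceivably take real developmental differences with it. I'll plot the two age curves together and give the movement dependence remaining in each.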